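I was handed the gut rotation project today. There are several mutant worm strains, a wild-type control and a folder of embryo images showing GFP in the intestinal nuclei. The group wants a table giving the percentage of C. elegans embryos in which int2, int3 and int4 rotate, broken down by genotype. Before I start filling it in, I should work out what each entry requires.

Each entry is a claim that two cells changed places around the gut, and this folder shows only their nuclei. A left cell could hold its nucleus high and a right cell hold its nucleus low without either cell moving. I would call that normal, and might report a mild defect in a strain that nearly always fails. I have no known error rate to correct with, either.

So I need cell outlines in every strain, using a gut membrane marker and a differently coloured general one. I will take stacks at around 395–440 minutes and view each ring end on. My reference line runs from the ventral neurons to the hypodermis between the dorsal muscles. If both boundaries remain near it, I enter "not rotated". If both have swung the same way, giving dorsal and ventral cells, I enter "rotated". One stray edge will not count.

Direction needs its own column, so I must follow left and right cells from before rotation, roughly every eight minutes. I will start with wild type and unc-6. If I miss the near-total int3 and int4 failure in unc-6, my scoring needs fixing.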